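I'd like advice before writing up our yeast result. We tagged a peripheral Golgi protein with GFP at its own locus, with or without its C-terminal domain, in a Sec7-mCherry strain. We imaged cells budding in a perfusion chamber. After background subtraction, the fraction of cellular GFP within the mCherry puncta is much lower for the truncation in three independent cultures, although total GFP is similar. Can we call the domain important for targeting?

You can. Plot the fractions by culture, compare culture means, and state that the domain is needed for efficient Golgi recruitment.

Doubt arises when proteins like yours are scored after fixation and permeabilization. Bound protein may be lost, or cytosol may leak away until a poor binder resembles wild type, however diffuse other mutants appear. Findings differ among labs, so anyone using fixed samples should check them against living ones. Your cells were budding during imaging, so both pools were intact and your measurement already answers the question. Go ahead and write.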